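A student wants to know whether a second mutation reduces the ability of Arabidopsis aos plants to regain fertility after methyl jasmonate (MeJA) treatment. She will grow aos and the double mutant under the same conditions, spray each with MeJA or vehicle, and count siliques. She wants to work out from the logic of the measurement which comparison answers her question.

Give both genotypes exactly the same MeJA treatment, and use the sprayed aos plants as the positive control. This follows from how a silique comes to be counted.

An aos plant makes no jasmonates and is male-sterile. Supplied MeJA is converted to jasmonic acid and then to the active hormone, jasmonoyl-isoleucine (JA-Ile), allowing the stamens to function and pods to form. The count thus depends on the compound, its application and the plant's ability to use it. A positive control has to show that the compound and application being relied upon can produce pods.

That requirement goes unmet when a candidate conjugate is judged against MeJA alone. Sprayed homemade JA-Ile essentially fails to rescue aos although MeJA succeeds, so conjugate tests need identically delivered JA-Ile. Here MeJA is the only compound under test. Compound and application are held constant, genotype is what varies, and MeJA-sprayed aos is already the matched control. The procedure follows directly.

1. Begin with plants of both genotypes at a comparable flowering stage.

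2. Spray both daily for two weeks with 440 µM MeJA in 0.1% Tween-20, and give the vehicle groups 0.1% Tween-20 on the same days.

3. House the vehicle groups away from the MeJA groups so that vapour does not reach them.

4. Count siliques on each plant, confirming that treated aos sets pods and vehicle-treated aos stays sterile.

5. Compare the response of the double mutant with that of aos, each relative to its own vehicle group.

If aos is rescued and the double mutant consistently responds less, the second mutation reduces fertility rescue by MeJA under these conditions. That is the question she asked, so she should go ahead with her four groups.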